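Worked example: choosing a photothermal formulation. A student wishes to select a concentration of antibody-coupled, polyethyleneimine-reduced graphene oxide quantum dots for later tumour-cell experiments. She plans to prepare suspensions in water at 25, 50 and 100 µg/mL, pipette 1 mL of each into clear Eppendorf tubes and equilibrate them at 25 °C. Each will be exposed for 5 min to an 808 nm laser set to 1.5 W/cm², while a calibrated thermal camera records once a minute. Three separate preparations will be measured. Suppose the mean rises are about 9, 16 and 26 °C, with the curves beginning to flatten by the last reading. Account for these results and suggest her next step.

The results show concentration-dependent photothermal heating by the particles, with final temperatures of about 34, 41 and 51 °C. She should take 100 µg/mL forward, since it alone reached clearly cell-killing temperatures under these conditions.

The reduced graphene oxide absorbs 808 nm light and releases the energy as heat. Doubling the concentration gives less than double the rise, partly because particles near the illuminated surface shade those behind them. The curves flatten because heat loss grows as the sample warms, until it approaches the heat input.

Could the water or tube account for the warming? Water absorbs only about 2% of this light per centimetre, and clear polypropylene absorbs very little. Assuming a beam of about 1 cm² and a 1 cm path, the water takes up roughly 0.03 W, or 9 J in five minutes. That would warm 1 mL by about 2 °C even with no heat loss. This background is small beside 26 °C and is shared by all the tubes, so it cannot explain the trend or change the choice.

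Her next step is to measure tumour-cell viability at 100 µg/mL with the same laser settings, alongside untreated, laser-only and particle-only cultures. She should record the temperature in the wells, since the volume and starting temperature will differ. If the particles prove toxic in the dark, 50 µg/mL is the sensible fallback, as a 16 °C rise from 37 °C could also kill cells.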